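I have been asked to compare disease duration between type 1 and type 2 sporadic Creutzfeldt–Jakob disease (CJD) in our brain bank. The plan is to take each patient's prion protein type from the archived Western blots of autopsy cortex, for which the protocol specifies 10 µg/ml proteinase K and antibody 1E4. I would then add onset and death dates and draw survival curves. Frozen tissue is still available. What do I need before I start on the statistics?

A quick set of curves could count type 1 patients in the type 2 group. With 1E4 and only 5–10 µg/ml proteinase K, type 1 prion protein shows an unglycosylated band near 19 kDa, the position I would normally call type 2. Mostly protease-sensitive abnormal protein can appear there too. Too little digestion makes the fragment look smaller, and no survival model will repair the resulting labels.

So I need new blots first. I will have each sample digested at 50 µg/ml for one hour at 37 °C and probed with 1E4, with 3F4 on a parallel membrane. At equal load and exposure, my type 1 control must give 21 kDa, my type 2 control 19 kDa, and non-CJD brain nothing. Otherwise typing waits.

I will group patients by the dominant unglycosylated band, with 21 kDa meaning predominantly type 1 and 19 kDa meaning type 2. A blank lane does not exclude prion disease, so those patients stay untyped while we look for protease-sensitive protein. I will request the tissue today and build the curves from the new assignments.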